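Staining for phosphorylated synuclein is meant to find protein deposits in mouse brain. For unknown reasons, some deposits lack this mark, often in dying cells, so requiring it understates death. Finding deposits by their fluorescent shape avoids the omission.

Similarly, a fluorescent reporter reveals virus-infected cells in culture, but fused, dying cells go dark and pass as uninfected. Their clustered nuclei still identify them. In both cases, the affected cells lack the badge used to count them.

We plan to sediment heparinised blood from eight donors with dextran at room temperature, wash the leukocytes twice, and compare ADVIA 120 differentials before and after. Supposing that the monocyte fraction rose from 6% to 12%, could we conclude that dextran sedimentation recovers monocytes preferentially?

These cells are identified after handling, by contents that disturbed cells can lose. The badge here is myeloperoxidase, which neutrophils release during even gentle isolation. Unlike the missing deposits, paler neutrophils are still counted, but as monocytes. With 60% neutrophils, misreading a tenth would explain the whole rise, so it cannot establish enrichment.

1. Record the donor's differential before adding dextran.
2. Take the suspension's total from the unaffected nuclear (baso) channel.
3. Disregard its automated differential, even if unflagged.
4. Measure its monocyte fraction by flow cytometry with lineage markers, and claim enrichment only if the rise persists.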